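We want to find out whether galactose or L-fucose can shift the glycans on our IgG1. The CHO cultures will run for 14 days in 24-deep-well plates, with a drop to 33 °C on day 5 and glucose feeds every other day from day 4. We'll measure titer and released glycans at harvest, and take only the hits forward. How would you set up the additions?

Start from what else the cells will be eating. Your candidates will arrive alongside a large, regularly renewed supply of a similar nutrient. A small addition remains a minor part of such a diet, and may get little use even if the cells could respond to it.

Here the staple is glucose. Boluses of galactose or fucose on top of the full feed can barely move the glycans, with beautifully tight replicates, and you could discard a sugar that works when it replaces part of that feed. Competition is only a possible explanation, since the ratio hasn't been separated from dose and timing.

So dose each as a share of the fed sugar. If S is the usual mass of glucose and f the fraction replaced, give f × S of test sugar and (1 − f) × S of glucose at every feed. Try 10, 21, 42 and 83% galactose, and 8, 17, 33 and 67% fucose, against glucose alone. Watch viability, osmolality and residual glucose, and lower f if glucose runs out.

Results differ between labs, so check in your line by also giving the same doses, on the same days, over full glucose. Take forward the lowest fraction that gives a useful shift at acceptable titer.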